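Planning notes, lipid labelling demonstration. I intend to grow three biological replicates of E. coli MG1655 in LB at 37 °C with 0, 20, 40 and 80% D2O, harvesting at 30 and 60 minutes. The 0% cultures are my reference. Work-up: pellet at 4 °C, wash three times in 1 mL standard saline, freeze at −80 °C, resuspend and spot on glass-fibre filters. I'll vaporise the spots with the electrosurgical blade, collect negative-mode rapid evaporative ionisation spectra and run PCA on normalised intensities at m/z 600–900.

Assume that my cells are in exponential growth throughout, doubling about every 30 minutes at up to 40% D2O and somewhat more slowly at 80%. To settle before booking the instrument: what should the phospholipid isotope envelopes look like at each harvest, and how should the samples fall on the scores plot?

Deuterium enters newly made lipid, while existing lipid stays light. With a 30-minute doubling, about half the phospholipid will be new at 30 minutes and three-quarters at 60, somewhat less in 80% D2O. If roughly half of the 60 or so acyl hydrogens derive from water, new molecules will gain roughly 6, 12 and 24 Da at 20, 40 and 80%, with isotope discrimination reducing those shifts.

Could chemical exchange mimic this? Acyl C–H bonds don't exchange under these conditions, and the few O–H and N–H positions revert to hydrogen during three saline washes, so the shifts will reflect synthesis.

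I therefore expect each labelled PE and PG to show its natural envelope plus a broad, heavier one, overlapping neighbouring species. D2O concentration sets the heavy envelope's position, and time sets its share. On the scores plot, replicates should cluster, with both 0% harvests close together. Labelled groups should fall in dose order, probably along a curve as intensity moves through successive masses, with the 60-minute samples further from the reference.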